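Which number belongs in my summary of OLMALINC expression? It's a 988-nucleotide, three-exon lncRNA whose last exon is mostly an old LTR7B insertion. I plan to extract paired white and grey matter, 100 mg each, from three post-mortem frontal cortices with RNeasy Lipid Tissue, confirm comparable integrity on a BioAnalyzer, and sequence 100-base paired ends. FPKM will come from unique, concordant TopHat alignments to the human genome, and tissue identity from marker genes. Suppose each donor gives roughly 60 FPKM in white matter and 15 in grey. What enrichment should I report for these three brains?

FPKM scales fragment counts by transcript length and library depth, so for the same transcript in paired samples of comparable integrity, the ratio estimates relative abundance. The LTR7B sequence raises the question of whether reads from other copies could be landing in the last exon. However, old insertions have accumulated their own substitutions, and a pair of 100-base reads will usually cover several distinguishing positions or reach unique sequence. Keeping only unique, concordant alignments discards most of the remaining ambiguous pairs. That may slightly lower the absolute FPKM, but by a similar fraction in both tissues. To create a 45 FPKM gap, another copy would have to be strongly expressed, specific to white matter and consistently align better here than at its own locus, which is implausible.

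Report about fourfold enrichment in white matter over grey matter (roughly 60 versus 15 FPKM, a log2 ratio of 2), consistent across the frontal cortices of all three donors.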